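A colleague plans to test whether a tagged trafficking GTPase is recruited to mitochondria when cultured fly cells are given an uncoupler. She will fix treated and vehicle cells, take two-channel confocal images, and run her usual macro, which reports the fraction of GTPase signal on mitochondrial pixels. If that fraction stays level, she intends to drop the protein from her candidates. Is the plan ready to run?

A level score is not enough to drop this candidate, because the macro gives no credit for protein just outside the mitochondrial outline. In human cells treated with CCCP, tagged RalA gathers beside mitochondria, and practical experience is that overlap misses it. For a different protein in fly cells, treat that arrangement as a possibility to look for.

Before running the macro, she should view each treatment and plot both channels along lines crossing the mitochondria. Coincident peaks justify her usual score. Offset peaks call for a proximity index.

To calculate it, median-filter, top-hat-filter and threshold each channel, then average the two binary masks. Slide a window across the result, starting at 64 × 64 pixels. In each window, multiply the mean nonzero value by the smaller of the two channel-to-channel ratios, then average the nonzero window scores per image. Use random fields from independent experiments.

She should add the line profiles now, score any offset treatment and its vehicle by proximity, and keep the candidate as relocalizing near mitochondria if that index rises.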